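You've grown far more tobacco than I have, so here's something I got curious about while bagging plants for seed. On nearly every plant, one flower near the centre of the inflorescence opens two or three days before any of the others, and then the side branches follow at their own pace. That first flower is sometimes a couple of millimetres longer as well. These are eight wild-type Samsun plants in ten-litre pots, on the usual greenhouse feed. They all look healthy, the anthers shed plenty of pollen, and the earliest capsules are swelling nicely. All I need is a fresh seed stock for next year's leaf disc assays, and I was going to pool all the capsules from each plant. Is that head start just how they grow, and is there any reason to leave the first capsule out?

Yes, that's just how tobacco grows, and there's no reason to leave the first capsule out. The main shoot ends in a terminal flower, which forms first and opens ahead of those on the branches beneath it. A little extra length is unremarkable, and its selfed seed is genetically equivalent to the rest.

Pool the capsules as planned once they are brown and dry, catching them as the tips begin to split. Dry the seed in paper envelopes for a week or two, sieve out the chaff, and store it in sealed tubes over silica gel at 4 °C, where it will keep for years.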